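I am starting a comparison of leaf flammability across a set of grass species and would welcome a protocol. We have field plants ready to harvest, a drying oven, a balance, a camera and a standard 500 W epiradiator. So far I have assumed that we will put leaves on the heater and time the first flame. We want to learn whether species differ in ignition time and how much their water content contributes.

Build the protocol around keeping the leaves off the heater. Grass warms so rapidly on contact that ignition can coincide with loading, erasing the differences you want.

Install a platform of 2-mm wire mesh roughly 1 cm above the disc. Start with 370–400 °C at the bare platform, checked by thermocouple, and vertical airflow of 0.1 m/s. Load 0.2 g portions of 2-cm segments and record at 25 frames per second. Frames from loading to flame, divided by 25, give the delay, typically a few seconds.

Treat those values as provisional, because little evidence backs them. Your driest, finest sample should sit unlit for many frames after loading; otherwise, lift the platform. Your wettest, coarsest sample should flame; otherwise, bring it closer. Lock the position and base replication on the pilot variance.

For water effects, split each plant's leaves. Test half fresh, stored sealed for no more than 48 hours, and half after at least 48 hours at 70 °C. Relate fresh delay minus dry delay to moisture, calculated as (fresh mass − dry mass)/dry mass.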